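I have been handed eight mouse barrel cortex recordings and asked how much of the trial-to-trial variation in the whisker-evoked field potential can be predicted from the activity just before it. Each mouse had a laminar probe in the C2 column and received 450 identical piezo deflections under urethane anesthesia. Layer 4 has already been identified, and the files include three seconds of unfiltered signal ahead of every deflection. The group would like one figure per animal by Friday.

The standard predictors are the voltage level at onset and a synchronization ratio, 1–5 Hz power over 1–50 Hz power. Does that numerator suit these data? It falls short in awake mice, probably because quiet and active waking differ at frequencies well above 5 Hz. There I would fit the band for each recording, searching to at least 40 Hz.

But these mice were under urethane. Anesthetized cortex, with its large slow fluctuations, is where the convention came from, and I have no reason to assume that a wider band would help. I will use 1–5 Hz.

I will set aside 30% of each animal's trials and describe the first 25 ms of the layer 4 response, minus onset voltage, with two principal components. Level will be the mean of the last 10 ms before onset minus the mean from 1000 to 200 ms before it. The ratio will come from the preceding two seconds. Then I will regress the component weights on both, check that shuffled trials predict nothing, and report held-out variance explained with the band stated.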